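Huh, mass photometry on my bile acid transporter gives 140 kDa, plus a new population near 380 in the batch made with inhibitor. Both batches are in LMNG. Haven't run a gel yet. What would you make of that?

My first guess is that the 140 kDa species is your transporter with its LMNG belt, and the 380 is a small oligomer or aggregate. Bound detergent contributes substantially to the signal, so the masses needn't be neat multiples. With one batch of each, I wouldn't credit the inhibitor yet, and the shift doesn't show that it's bound.

These are the possibilities, likeliest first:

1. That batch has self-associated through handling, such as harder concentration or an extra thaw. Repeat size exclusion and measure the fresh peak before concentrating.
2. The peak is detergent or compound. LMNG forms large micelles that can appear in this range and accumulate in concentrators, and poorly soluble inhibitors form particles too. Reduce free LMNG to about 0.001 to 0.002%, or lower the inhibitor concentration.
3. A contaminant copurified. If this is a His-tagged prep from E. coli, AcrB is a familiar one, at about 340 kDa before detergent. Tag cleavage and a reverse nickel step should remove it.
4. The inhibitor really does favour an oligomer or, if present during extraction, association with a host complex. Either effect should be reproducible and dose dependent.

The quickest test is to add inhibitor to some of the untreated batch, alongside a matched solvent control, and measure after 30 minutes. Run buffer blanks with and without inhibitor too, since empty micelles could contribute to either peak. Keep the dilution and timing identical, at around 10 to 20 nM protein.

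A peak in the blanks points to detergent or compound, while one that needs both protein and inhibitor suggests a drug effect. If neither happens, suspect the prep, though this test would miss a host partner that's already been purified away. Run the gel with both batches unboiled, as extra bands would favour a contaminant or partner (AcrB runs near 110 kDa). Many transporters recruit no partner, so check by identifying any extra bands by mass spectrometry against the host proteome and comparing extractions with and without inhibitor.

If it's still ambiguous, SEC-MALS with conjugate analysis can separate protein mass from detergent mass. And if the 380 is only a few percent of counts and stays away after size exclusion, I'd carry on with the main peak.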